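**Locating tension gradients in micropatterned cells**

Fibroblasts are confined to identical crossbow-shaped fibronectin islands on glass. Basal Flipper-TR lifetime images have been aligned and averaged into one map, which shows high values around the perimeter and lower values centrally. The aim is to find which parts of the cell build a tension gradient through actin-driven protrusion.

Prepare a second average map after arresting actin with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. Confirm that the shapes still match, then subtract it from the untreated map. Look for a roughly linear decline extending about 10 µm or more inward.

Comparing perimeter with centre misleads because the outer 1–2 µm reads high even without protrusion. It probably includes unadhered membrane, whose offset of about 0.25 ns rivals the whole gradient. Arrested cells share this rim, so subtraction approximately cancels it.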